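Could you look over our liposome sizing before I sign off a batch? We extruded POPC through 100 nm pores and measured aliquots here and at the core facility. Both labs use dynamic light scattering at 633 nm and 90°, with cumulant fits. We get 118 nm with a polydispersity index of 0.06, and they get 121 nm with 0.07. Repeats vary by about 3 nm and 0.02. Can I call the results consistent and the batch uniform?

Yes, you can. A width below 0.1 becomes suspect when it comes from particle-tracking counts converted to intensity with a thin-shell model, since that calculation can suppress the tails of a broad vesicle distribution. Both of your values come directly from light scattering with matching optics, so that problem does not arise.

Compare them as usual. Report each lab's diameter and polydispersity index with replicate scatter, note that the differences are comparable to your repeatability, and describe the batch as monodisperse by the customary 0.1 criterion.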